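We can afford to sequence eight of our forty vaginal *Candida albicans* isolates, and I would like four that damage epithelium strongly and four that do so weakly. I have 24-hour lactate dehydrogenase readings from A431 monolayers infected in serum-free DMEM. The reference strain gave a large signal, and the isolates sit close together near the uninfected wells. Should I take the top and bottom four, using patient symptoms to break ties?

Repeat the screen in RPMI-1640 before spending the sequencing budget. Your present order may be mostly noise. Most vaginal isolates make few proper hyphae in serum-free DMEM and so have little chance to cause damage. The reference is exceptionally filamentous, and its success does not validate their readings.

Grow confluent monolayers and serum-starve them overnight in RPMI. Give each well 100 µL of serum-free, phenol red-free RPMI, followed by 100 µL of the same medium carrying one yeast per 100 epithelial cells. Incubate for 24 hours at 37°C with 5% CO₂, centrifuge gently, and assay the supernatant. Score each isolate as 100 × (isolate − uninfected)/(reference − uninfected), using controls from its own plate. Scores around 10–30% are ordinary.

Start with a handful to confirm hyphae, healthy uninfected cells and signals above background, since experience with these conditions is limited. Then screen all forty and sequence those that stay high or low across independent experiments. Settle ties with further repeats, because neither symptoms nor the proportion of hyphae reliably predicts damage.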